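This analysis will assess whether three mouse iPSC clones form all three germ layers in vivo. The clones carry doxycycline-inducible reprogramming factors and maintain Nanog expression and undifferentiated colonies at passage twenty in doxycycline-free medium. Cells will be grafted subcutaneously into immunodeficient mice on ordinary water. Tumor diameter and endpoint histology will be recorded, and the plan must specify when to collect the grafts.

The conventional choice is to let grafts grow for several weeks without doxycycline, and it is correct here. Induction followed by daily measurement and early collection is meant for doxycycline-dependent cells, whose tumors can shrink within days of withdrawal, something known only anecdotally from one pig line. These clones remain undifferentiated without the drug, so that concern does not apply. We will measure twice weekly, harvest at four to eight weeks or at the approved humane endpoint if sooner, and pass clones that produce donor-derived ectoderm, mesoderm and endoderm.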